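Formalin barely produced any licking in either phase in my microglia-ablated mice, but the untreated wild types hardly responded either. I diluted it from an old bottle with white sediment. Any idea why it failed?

The old formalin is my best bet. The white sediment is paraformaldehyde, so your dilution probably contained less formaldehyde than intended. With wild types failing too, this run says nothing about microglia.

1. Replace it with clear 37% formaldehyde, stored at room temperature. Dilute 1:40 in saline on the day for 2.5% formalin.
2. Check your calculation. Treating 10% buffered formalin as full-strength stock makes it ten times too weak.
3. Check delivery. Inject 20 µl under the plantar skin with a 30G needle, looking for a bleb without leakage.

Try two or three wild types first, after 30 minutes of habituation. Expect licking at 0 to 5 minutes and again at roughly 15 to 40. If they stay quiet, have a colleague watch your injection.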